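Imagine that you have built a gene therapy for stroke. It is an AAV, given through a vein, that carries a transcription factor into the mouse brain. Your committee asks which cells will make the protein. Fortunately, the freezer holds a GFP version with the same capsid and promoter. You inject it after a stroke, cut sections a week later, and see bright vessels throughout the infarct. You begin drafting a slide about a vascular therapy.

Before you show that slide, ask what you have measured. You know where the GFP vector is expressed. A capsid such as PHP.eB has to pass through endothelium, and those cells respond both to injury and to what the vector encodes. Stroke can take them from a few percent of labeled cells to about half. With a cargo like NeuroD1, they can nearly vanish from the count within a week, leaving mostly neurons. Your slide could name the wrong cell.

So put the real therapeutic construct into the real disease model, using the dose, route and timing you intend to treat with. Keep healthy and injured reporter groups beside it. Look around day 3, day 7 and your endpoint, because early expression can fade. Stain for the cargo together with vascular, neuronal and glial markers, and count each region separately. Before calling any population negative, check it for cargo RNA and vector genomes.

We have little evidence on how widely this holds across cargos, and the mechanism is unsettled. You find out for your own vector by injecting your own vector.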